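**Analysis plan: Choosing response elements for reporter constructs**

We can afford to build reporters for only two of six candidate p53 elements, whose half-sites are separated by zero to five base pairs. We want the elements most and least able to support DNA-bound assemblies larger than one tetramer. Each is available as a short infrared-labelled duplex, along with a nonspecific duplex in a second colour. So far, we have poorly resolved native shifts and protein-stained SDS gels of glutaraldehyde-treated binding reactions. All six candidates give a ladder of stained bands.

Rank the candidates by the DNA fluorescence in the double-tetramer band relative to the single-tetramer band on a cold SDS gel. The existing stains cannot support the choice, because p53 forms ladders even without DNA. Scanning for probe may seem pointless, given that glutaraldehyde reacts poorly with duplexes, but short DNA stays with mildly fixed p53 in SDS. One gel therefore shows each assembly's size and whether it carries the candidate.

1. Incubate up to 2.5 µg p53 with up to 250 ng DNA in 50 µl for 15 minutes at 25°C, matching amounts across candidates. Include protein alone, a binding-defective mutant, nonspecific DNA, and competition reactions containing both colours.
2. Fix with fresh 0.025% glutaraldehyde for 20 minutes. Add SDS sample buffer and, as a precaution, do not heat.
3. Run a 4–12% MOPS SDS gel at 4°C and 150 V for about 3.5 hours, until the 50 kDa marker is three-quarters down. Free probe may run off.
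4. Scan both dyes, then stain for protein and overlay the images. Locate the single tetramer near 260 kDa and the double tetramer 200–250 kDa above it. The mutant should form oligomers without dye.
5. Subtract background and calculate R = double-tetramer dye / single-tetramer dye. Expect roughly 0.6 for adjacent half-sites, 0.4 for a one-base-pair spacer, and 0.25 or less for longer spacers or nonspecific DNA.
6. Select the candidate with the highest R that also outcompetes nonspecific DNA, and pair it with one from the lowest group. Treat candidates at the nonspecific level as tied. Dye at the single tetramer alone does not demonstrate specificity.
7. Recheck the chosen pair on native gels, using electron microscopy if geometry matters.

We will not convert these signals into affinities or absolute stoichiometries. The fraction of DNA retained is unknown, as is whether it is covalently attached or trapped.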